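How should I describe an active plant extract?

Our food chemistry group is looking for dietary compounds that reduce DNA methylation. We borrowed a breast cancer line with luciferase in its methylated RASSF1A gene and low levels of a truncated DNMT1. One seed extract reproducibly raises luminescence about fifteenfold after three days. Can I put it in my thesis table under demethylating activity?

Bisulfite-sequence the promoter in extract-treated and vehicle-treated cells first, and use that heading only if methylation falls. With scarce, truncated DNMT1, a gene can stay methylated yet be loosely repressed, perhaps because histone-modifying partners are poorly recruited. Blocking class I HDACs, EZH2 or EED can then lift expression tenfold or more by itself, so your extract might never touch methylation.

The evidence comes from one colorectal background and allele. Check your breast line against its parent using 300 nM mocetinostat or 1 µM tazemetostat for 72 hours, normalizing each line to its vehicle.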